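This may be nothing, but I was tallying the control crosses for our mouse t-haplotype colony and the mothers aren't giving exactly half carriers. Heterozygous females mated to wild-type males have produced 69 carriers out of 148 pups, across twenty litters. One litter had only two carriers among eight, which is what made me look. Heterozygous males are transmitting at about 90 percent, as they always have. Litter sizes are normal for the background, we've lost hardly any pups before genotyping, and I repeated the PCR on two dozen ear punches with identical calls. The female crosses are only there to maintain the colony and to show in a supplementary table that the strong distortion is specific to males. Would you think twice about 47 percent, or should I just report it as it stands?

Report it as it stands. You expected 74 carriers out of 148, with a standard deviation of about six, so 69 is well within ordinary sampling variation. An exact two-sided binomial test gives P = 0.46.

The litter that caught your eye is unremarkable too. Two or fewer carriers among eight happens about 14 percent of the time, so you'd expect roughly three such litters among twenty of that size. There's no reason for more genotyping or breeding.

For the supplement, you could write: "Heterozygous females transmitted the t haplotype to 69 of 148 offspring across 20 litters (46.6%; 95% CI approximately 39 to 55%), consistent with Mendelian transmission." Put the male counts alongside, and the contrast will be clear.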